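A virologist who sees little capsid staining on HIV complexes in the nucleus would naturally assume that the capsid has been shed. Yet it can still be there, wrapped in a host protein that blocks antibodies. Displacing that protein restores staining, although T cells also need methanol extraction. In general, faintness can reflect poor access as well as low abundance.

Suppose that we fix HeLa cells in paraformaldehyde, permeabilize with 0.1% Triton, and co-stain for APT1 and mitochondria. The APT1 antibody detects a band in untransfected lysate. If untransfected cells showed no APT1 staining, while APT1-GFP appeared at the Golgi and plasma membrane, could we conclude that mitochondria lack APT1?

This inference also treats a failure to bind as absence, although a covered target would give the same image.

| Role | Virus | APT1 |
|---|---|---|
| Target | Nuclear capsid | Endogenous enzyme |
| Cover | Host protein | Probable, but unidentified |
| False reassurance | Bright cytoplasmic particles | Bright overexpressed fusion |
| Mistaken conclusion | Capsid is gone | Mitochondria have none |

The conclusion would therefore be unsafe. With no known coat to displace, the remedy for APT1 is general denaturation, which can turn a blank stain into a mainly mitochondrial one. The fusion is a poor guide, because its bulky tag appears to redirect it.

Replace Triton with a 30-minute soak in 5% SDS in Tris-EDTA, pH 9.0, and heat for 5 minutes at 95°C. Cool, wash and block before staining. Laboratories have not all obtained the same result, so test both preparations beside knockout cells. A real mitochondrial signal should overlap the marker TOM20 and be missing from the knockout.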